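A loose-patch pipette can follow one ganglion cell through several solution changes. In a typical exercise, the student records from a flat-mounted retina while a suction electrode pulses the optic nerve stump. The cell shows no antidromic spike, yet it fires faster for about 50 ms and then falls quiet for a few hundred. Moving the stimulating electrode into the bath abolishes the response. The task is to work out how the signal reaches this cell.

Input through gap junctions seems the obvious answer. However, stimulating the nerve may change a cell's excitability without evoking a recorded antidromic spike, and the bath control shows only that the nerve is needed. The burst and the pause each require their own test.

Choose a cell firing above 1 Hz and give 100–200 pulses, 1–1.5 seconds apart, in darkness. Bin spikes with edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each rate with the preceding 320 ms of baseline, bootstrapping trials with Bonferroni correction.

Then, most importantly, hold the same cell and repeat in 100 µM meclofenamic acid, a gap-junction blocker. Expect the pause to vanish, showing that the drug acted, while the burst remains. Coupling alone is unlikely to explain such a burst, which may partly reflect a transient rise in intrinsic excitability. If separate treatment with 100 µM picrotoxin and 1 µM strychnine also removes the pause, coupled inhibitory amacrine cells are its likely source.

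The excitability account rests on limited salamander evidence. Incomplete blockade, excitatory synapses and efferent fibers remain possible explanations.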